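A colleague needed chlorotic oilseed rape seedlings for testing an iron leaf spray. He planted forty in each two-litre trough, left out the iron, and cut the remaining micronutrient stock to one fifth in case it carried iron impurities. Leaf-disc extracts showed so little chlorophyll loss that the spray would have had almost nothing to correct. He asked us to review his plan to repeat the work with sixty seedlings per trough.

Chlorophyll readings from iron-starved plants need not track leaf iron. In Arabidopsis, part of the loss appears to come from manganese and zinc, carried in by the transporters that iron shortage induces. Sharing solution among more plants, or diluting both metals, limits their accumulation and preserves greenness.

Our colleague did both. Metal available to a seedling equals concentration × volume ÷ seedling count. With 50 ml at one-fifth strength, each had a fortieth of the supply in 400 ml of normal solution. Moving to sixty would shrink that further.

He should restore normal Hoagland micronutrients apart from iron and try five, twenty and forty seedlings per trough, with replicate troughs and iron-supplied controls at each density. Sulphate should remain sufficient and solution changes uniform. Chlorophyll per area in leaves formed after transfer should decide the layout, which sprayed and unsprayed plants must then share.

This pilot matters because rape may not behave like Arabidopsis. If the sparse troughs also stay green, he should analyse leaves for manganese, zinc and iron before suspecting his reagents.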